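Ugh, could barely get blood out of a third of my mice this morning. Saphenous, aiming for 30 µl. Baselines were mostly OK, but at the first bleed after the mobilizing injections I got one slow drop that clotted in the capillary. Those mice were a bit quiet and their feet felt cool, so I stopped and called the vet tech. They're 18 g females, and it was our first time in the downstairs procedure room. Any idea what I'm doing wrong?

Most likely those mice were cold and had shut down blood flow to their legs. Small females chill quickly in a cool or drafty room, and slow blood clots in the capillary. Your decent baselines argue against technique. You were right to stop, though, because quiet mice with cool feet can also be reacting to the injection.

That reaction is my second suspect, and it can compound the chilling. Recheck the dilution and dose against actual weights, since a dose meant for 25 g is nearly 40% too high. If you use AMD3100, the usual 5 mg/kg should go subcutaneously, as it is much more toxic intravenously. Replace any suspect protein stock with a fresh, low-endotoxin aliquot. Third is blood loss, including oozing after the baseline. Your total allowance is only about 125 µl, so four 30 µl samples leave almost no margin.

The quickest check is to sort the affected mice by treatment, cage position and time spent downstairs. If vehicle mice struggled too, suspect the room, and measure the temperature at bench height. If they cluster in one treatment, particularly a combination, or stayed quiet after warming, review that dose with the vet before repeating it. AMD3100 given together with intravenous CXCL1 can be lethal, though this varies between labs, so check whether these mice got both, and if so give AMD3100 at least 20 minutes ahead in future. Any mouse that is still subdued, pale or breathing hard needs the vet now.

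Next time, let them settle downstairs for an hour with their nesting material, and keep half of each cage on a low heat pad throughout. Give every mouse five to ten minutes in a box at about 30 to 32 °C before each bleed. Shave beforehand, go easy on alcohol, and apply a thin film of petroleum jelly so the drop beads into an EDTA-coated capillary. Hold the leg just firmly enough to raise the vein.

Try this on three or four mice first. If flow is still poor in bright, warm animals, split the time points between cohorts or take 10 to 15 µl, which is enough for bead-based flow counts.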